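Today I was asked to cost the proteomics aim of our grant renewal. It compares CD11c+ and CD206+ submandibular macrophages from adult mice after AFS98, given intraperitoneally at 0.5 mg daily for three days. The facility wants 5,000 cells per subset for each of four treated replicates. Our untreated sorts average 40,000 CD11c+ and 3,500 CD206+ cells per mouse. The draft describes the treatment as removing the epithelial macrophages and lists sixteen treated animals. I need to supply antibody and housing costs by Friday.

What catches my eye is that sixteen animals will only work if at least about half the CD206+ cells survive, allowing a sensible margin, and we have no counts on this regimen. I expect the epithelial CD11c+ cells to be largely lost. For CD206+ cells, the picture differs by lab. They can be relatively spared at 0.75–1.4 mg intravenously or markedly reduced at 3 mg intraperitoneally. Nobody has isolated the cause, so I cannot interpolate to our 1.5 mg. Their developmental need for CSF1R doesn't tell me what three days of blockade will do either.

First, I'll verify that our baseline sorts used mice of the planned age.

Second, I'll give both subsets a pessimistic retention. The range 0.05–0.2 is only a budgeting device, and its low end leaves 2,000 CD11c+ and 175 CD206+ cells per mouse.

Third, I'll divide required cells times a safety factor by each yield, round up and keep the larger result. With a factor of 1.4, I need 7,000 cells, meaning four mice for CD11c+ cells and forty for CD206+ cells. That is 160 treated animals overall. If CD206+ retention were 0.8, that subset would need only three mice, CD11c+ cells would set the pool at four, and sixteen would be right. This one unknown moves the treated-animal cost tenfold.

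Fourth, I'll schedule a pilot with a few antibody and isotype mice on our exact protocol. Absolute counts per gland will replace my guesses, since a subset's percentage can climb while its numbers fall.

Fifth, I'll include IBA1 and CD163 staining of sections to check whether low recovery reflects real loss or incomplete extraction.

On Friday I'll submit the cautious figure, plus controls, with final numbers conditional on the pilot. I'll also remove the draft's implication of selective depletion until counts and imaging support it.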